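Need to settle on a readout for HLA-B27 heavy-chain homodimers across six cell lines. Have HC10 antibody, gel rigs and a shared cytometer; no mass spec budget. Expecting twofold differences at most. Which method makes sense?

My best option is a nonreducing HC10 western, scored as the dimer fraction within each lane. HC10 also binds monomeric free heavy chains, so flow alone can't measure dimers.

I'll treat equal numbers of intact cells with 20 mM N-ethylmaleimide in PBS for 15 minutes on ice, then lyse in 1% NP-40 with the same alkylator and protease inhibitors, so disulfides can't form during handling. Each cleared lysate gets split, heated at 70 °C for ten minutes in sample buffer with or without 50 mM DTT, and run on a 10% gel. Monomer should sit near 45 kDa and dimers around 80 to 90 kDa, disappearing on reduction. Reduced samples belong on a separate gel because DTT diffuses between lanes.

Twofold differences leave little room for saturation, so I'll start with a dilution series from about 2.5 to 40 µg to find a load where both bands are linear, ideally with a fluorescent secondary. Then I'll run all six lines together, using at least four independent cultures harvested at similar density. I'll report dimer divided by dimer plus monomer, alongside reduced heavy chain normalized to total protein, since expression itself affects dimerization.

HC10 recognizes other HLA-B and HLA-C chains and some HLA-A, so I need the lines' HLA types and a B27-negative control, ideally a matched parental line. If band identity is doubtful, a nonreducing then reducing two-dimensional gel of an HC10 immunoprecipitate, silver stained, can reveal partners of a different size.

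If surface dimers are the real question, surface biotinylation and streptavidin pulldown before the same blot is the better choice. HC10 flow, with W6/32 in parallel and dead cells excluded, would then be useful supporting evidence.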